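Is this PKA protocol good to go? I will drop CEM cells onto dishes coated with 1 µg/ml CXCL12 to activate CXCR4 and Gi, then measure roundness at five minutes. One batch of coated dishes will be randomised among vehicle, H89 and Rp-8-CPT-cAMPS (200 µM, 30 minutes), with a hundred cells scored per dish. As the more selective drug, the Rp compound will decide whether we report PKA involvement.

Best answer: Uneven coating is the standard objection, but randomising a single batch keeps it from systematically favouring any treatment.

The weak point is giving the deciding vote to a drug whose potency depends on the concentration of something inside the cell. A competitive antagonist can be highly selective and still lose its grip once stimulation increases its competitor.

Yours competes with cAMP. Roughly, IC50 = Ki × (1 + [cAMP]/Ka), where Ki is the inhibition constant and Ka is the cAMP concentration for half-maximal activation. You wouldn't guess it from Gi coupling, but CXCL12 produces a quick, modest cAMP increase in CEM cells, some of it calcium-dependent. Expect deformation to survive the Rp compound on your dishes, probably because of that increase, though the evidence is mainly pharmacological. H89 would block it, and your rule would wrongly declare PKA uninvolved.

The same antagonist treatment can work once the stimulus is three- to fourfold weaker, so add dishes coated at 0.3 µg/ml and confirm that vehicle cells deform clearly on them. Add unstimulated dishes for every treatment as well, because inhibiting PKA rounds resting cells, and ask whether each drug shrinks the change from its own baseline. For independent support at the full dose, compare cell-permeant Ht31 (20 µM, one hour), which disrupts PKA anchoring, with its inactive control. If the Rp compound touches only resting cells in your original conditions, consult the 0.3 µg/ml dishes before faulting H89, and show both coats in your report.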